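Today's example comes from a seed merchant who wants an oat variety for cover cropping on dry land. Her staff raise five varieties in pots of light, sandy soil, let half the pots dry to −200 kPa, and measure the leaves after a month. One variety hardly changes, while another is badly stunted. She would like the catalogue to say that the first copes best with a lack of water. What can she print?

That catalogue claim would credit the variety with tolerating thirst when it may simply tolerate hard ground. You see, drying strengthens soil. Even a loose loamy sand can roughly triple its resistance, to about 1 MPa, over this range. Wheat makes shorter leaves and fewer tillers at only 0.75 MPa, with all the water it wants. The evidence is indirect and comes from young wheat, so she must test her oats.

First, she should push a 2 mm, 30° cone penetrometer into wet and dry pots. If the dry ones are much harder, she needs to impose hardness by itself. She stands sand columns in nutrient solution, with the water table 30 cm down, and puts 17 kg on a 14 cm surface disc. Controls carry foam dummies. For each variety, she divides loaded leaf length by control leaf length and compares that with the dry-to-wet ratio from her pots.

If the same varieties suffer in both, impedance is the likely cause. Meanwhile, she can claim only that the seedlings grew well in moderately dried soil.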